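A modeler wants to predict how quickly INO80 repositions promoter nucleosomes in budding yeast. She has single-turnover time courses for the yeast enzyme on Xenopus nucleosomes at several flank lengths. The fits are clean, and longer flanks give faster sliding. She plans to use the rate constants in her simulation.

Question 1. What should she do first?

She should remeasure the rates using yeast H2A, H2B and H3, keeping Xenopus H4 if convenient. Frog octamers slow this enzyme by tens of times, and her simulation would inherit that error.

Question 2. Doesn't the normal flank dependence validate her numbers?

No. That dependence appears with either histone source, even though the absolute rates differ greatly.

Question 3. Could similar structures with and without nucleotide justify omitting an activation step from her model?

They could not if obtained on frog nucleosomes, which hide that change. She needs structures on the matched substrate.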